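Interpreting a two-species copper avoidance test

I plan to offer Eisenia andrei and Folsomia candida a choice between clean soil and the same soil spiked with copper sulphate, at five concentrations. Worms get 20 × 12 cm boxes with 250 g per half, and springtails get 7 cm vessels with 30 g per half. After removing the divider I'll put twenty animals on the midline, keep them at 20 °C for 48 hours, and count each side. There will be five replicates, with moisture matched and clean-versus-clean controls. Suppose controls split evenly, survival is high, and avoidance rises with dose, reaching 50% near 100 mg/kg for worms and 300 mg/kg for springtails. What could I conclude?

You could conclude that both species avoid soil spiked with copper sulphate in a dose-dependent way, and that E. andrei is the more sensitive in this test, with a 48-hour avoidance EC50 roughly one third that of F. candida.

The even controls argue against a side preference, matched moisture removes a major competing cue, and high survival means the counts reflect movement rather than deaths on the treated side. The different container sizes do not undermine the comparison, because each suits its animal and lets it reach both soils many times within 48 hours. The direction also makes biological sense, since worms contact soil water through a moist, chemosensitive skin and ingest soil, whereas springtails have a water-repellent cuticle.

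Fit a dose-response curve for each species and report both EC50s and their ratio with confidence intervals. State whether concentrations refer to copper or the salt, and define 50% as net avoidance, meaning 75% of animals on the clean side. The values describe avoidance in this soil as you spiked it.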